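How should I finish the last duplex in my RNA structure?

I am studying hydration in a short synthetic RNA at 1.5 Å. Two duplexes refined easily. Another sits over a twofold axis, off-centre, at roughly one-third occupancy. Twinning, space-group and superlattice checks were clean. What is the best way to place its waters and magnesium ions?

Separate it from its superimposed mate first, or you will confuse their solvent. Temporarily triple an axis that allows clash-free packing with your symmetry, and reindex accordingly, using (h, 3k, l) for b. Include that duplex once and the others three times, all fully occupied, keeping translated copies identical.

Crucially, extend your existing free-R flags to all unmeasured reflections. REFMAC5 then supplies calculated terms, pulling the densities apart for building.

Afterwards, collapse to the real cell, with that duplex and its solvent at 0.33. This lightly tested approach carries model bias, so refine against the original data and check difference peaks before depositing.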